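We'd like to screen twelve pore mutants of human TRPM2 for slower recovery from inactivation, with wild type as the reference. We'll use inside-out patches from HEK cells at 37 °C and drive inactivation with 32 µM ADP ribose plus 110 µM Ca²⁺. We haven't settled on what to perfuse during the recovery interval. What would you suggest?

Start with your reference, which is meant to show how the protein behaves without ligand. If the environment already fills the site, the reference sits at one extreme, and nothing can push it further. Maltose-binding protein made in mammalian cells illustrates this: it can emerge already shut, probably on a host ligand, and added maltose produces no movement.

In your screen, a conventional "Ca²⁺-free" solution with 1 mM EGTA would provide about 1 nM Ca²⁺. Wild-type human TRPM2 shows no recovery there, probably because its inactivated state captures even that trace. A slower mutant would also score zero, and you'd discard it as unchanged. The maltose protein is fixed by weakening its pocket, but you need an unaltered reference, so change the solution.

Bring Ca²⁺ down to low picomolar levels, where wild type recovers partly. Perfuse 10 mM CDTA with 140 mM Na-gluconate and 10 mM PIPES, adjusted to pH 7.1 with NaOH, leaving out Mg²⁺ and ADP ribose. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution. Establish the wild-type curve first with a few 1–2 s probes, then compare both time constant and plateau for each mutant.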